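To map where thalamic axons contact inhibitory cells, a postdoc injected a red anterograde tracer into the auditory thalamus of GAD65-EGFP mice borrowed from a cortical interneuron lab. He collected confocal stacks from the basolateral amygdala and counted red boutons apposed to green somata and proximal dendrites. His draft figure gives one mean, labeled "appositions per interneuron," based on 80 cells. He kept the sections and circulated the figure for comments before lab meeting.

The axis label claims more than EGFP can show. These mice are dependable interneuron reporters in cortex, yet around a third of their green basolateral amygdala cells are likely to be principal neurons. His mean probably blends contacts onto two cell classes.

He should restain the saved sections for CaMKII alongside interneuron markers, relocate each scored cell, and label it inhibitory, principal or undetermined. CaMKII is the crucial addition, since an interneuron panel would leave excitatory cells unrecognized. Simply dropping large somata would also lose CCK basket cells.

Across several mice, he should also calculate p, the CaMKII-positive proportion of all green cells examined. The expected third is only a rough, single-antibody estimate, so confirmation with Slc17a7 and Gad1 in situ hybridization would help. Reaching 80 interneurons will take at least 80/(1 − p) green cells, or about 120 for planning.

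The revised figure should display each category separately and state whether undetermined cells affect the conclusion. If his scored cells include almost no principal neurons despite a substantial p, he should revisit how he selected and classified them.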